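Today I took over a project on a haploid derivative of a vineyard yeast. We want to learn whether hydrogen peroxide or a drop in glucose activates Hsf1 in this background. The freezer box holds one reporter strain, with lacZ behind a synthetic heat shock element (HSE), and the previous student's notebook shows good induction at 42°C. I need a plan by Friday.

These readings arise when a particular promoter fires and its protein product accumulates, so they reflect the reporter as well as Hsf1. Reporters that agree on heat can therefore disagree elsewhere. HSE-lacZ can show peroxide and almost overlook starvation, while tagged Hsp26 and Btn2 can show starvation and almost overlook peroxide. If I made one confirm the other, I might throw away both answers.

I will first add separate strains with GFP fused to HSP26 and BTN2 at their native loci. All three reporters, at OD600 0.2-0.8, will get a peroxide dose and time series reaching millimolar levels, and several hours in 0.05% versus 2% glucose. Mocks will get identical transfers.

For each pairing I will divide treated by mock, using enzyme activity per milligram of protein or GFP blot signal over actin. Each stress keeps whichever reporters rise reproducibly, even if only one does. Mutating the responding promoter's HSEs will then test for Hsf1 dependence. A flat panel will mean only "not detected."

Published experience is inconsistent, so I must check this isolate's blind spots myself.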